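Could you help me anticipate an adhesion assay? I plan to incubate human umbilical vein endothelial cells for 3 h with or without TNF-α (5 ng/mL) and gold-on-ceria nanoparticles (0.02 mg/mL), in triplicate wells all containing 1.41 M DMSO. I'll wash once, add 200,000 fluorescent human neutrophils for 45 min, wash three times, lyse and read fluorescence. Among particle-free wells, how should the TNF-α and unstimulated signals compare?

Expect little or no TNF-α increase, with both signals probably low and erratic, because 1.41 M DMSO is about 10% by volume. A vehicle shared by every well would normally cancel out, but this is roughly a hundred times the usual 0.1%. Three hours at that level is likely to injure the endothelial cells and suppress the induction of E-selectin and ICAM-1, through which TNF-α makes them sticky. Damaged cells may also retract or wash off, leaving neutrophils to stick to the exposed surface regardless of treatment.

Check the dilution, bring DMSO to 0.1% (14 mM) or less, and inspect the monolayers after washing. TNF-α should then raise adhesion roughly severalfold.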